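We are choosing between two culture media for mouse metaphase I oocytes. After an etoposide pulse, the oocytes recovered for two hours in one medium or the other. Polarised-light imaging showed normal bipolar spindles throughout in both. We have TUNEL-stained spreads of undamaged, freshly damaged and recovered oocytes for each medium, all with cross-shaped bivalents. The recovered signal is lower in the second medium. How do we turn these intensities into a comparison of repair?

Most people would subtract the baseline and compare how much of the induced signal remains, and here that is right.

Intensity is approximately a baseline B plus the number of induced breaks N multiplied by a labelling efficiency a. Undamaged oocytes therefore give U = B, freshly damaged ones give D = B + aN₀, and recovered ones give R = B + aN₁. Provided that a stays constant, it cancels:

(R − U)/(D − U) = N₁/N₀.

That cancellation becomes unsafe when damaged oocytes recover without microtubules. Their bivalents become disorganised, probably restricting the labelling enzyme's access, and TUNEL can fall while damage persists. Your oocytes kept their spindles and their cruciform bivalents in both media, so that cause is absent.

Average the oocytes within each group, calculate the fraction for each medium in each independent experiment, and compare the paired fractions with a confidence interval. If the second medium consistently leaves a smaller fraction, report that it supports more repair of TUNEL-detectable breaks over two hours.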